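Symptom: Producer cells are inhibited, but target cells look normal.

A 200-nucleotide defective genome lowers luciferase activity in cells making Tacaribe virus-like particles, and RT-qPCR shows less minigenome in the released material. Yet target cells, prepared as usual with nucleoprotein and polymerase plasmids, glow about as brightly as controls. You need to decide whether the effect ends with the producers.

Likely cause: The targets' extra nucleoprotein and polymerase are covering up the inhibition. They probably remove competition for replication machinery, although a signal plateau or secondary spread may contribute.

Fix: Repeat the transfer with untransfected targets as the deciding readout. Keep the producers' helpers limiting, and obtain sensitivity from nanoluciferase in a minigenome of near-natural length. Apply half of each 72-hour supernatant to untransfected cells and half to supplemented cells, then read after 72 hours. In each group, divide the defective-genome signal by its matching control. If only the untransfected ratio is clearly below one, inhibition carries over and the helpers hid it.

Checks: Untransfected controls must clearly exceed background from polymerase-free producers and weaken with supernatant dilution. If you cannot get a signal without helpers, match doses to well area, titrate, and demonstrate that dilution response again.

Limits: Masking has not been established across doses, times, or viruses, so retain both groups when changing conditions. Reduced packaging alone could explain dimmer targets, so equalize minigenome input before attributing anything to continued competition.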